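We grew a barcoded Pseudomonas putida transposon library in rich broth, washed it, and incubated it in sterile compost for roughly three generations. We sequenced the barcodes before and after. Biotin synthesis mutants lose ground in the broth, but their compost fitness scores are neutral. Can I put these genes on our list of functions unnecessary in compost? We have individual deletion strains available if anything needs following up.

Leave them unclassified for now. Those mutants entered the compost carrying biotin from the broth, and their enzymes keep reusing it. Stores last about log2(starting content/minimum required content) generations, so a modest surplus could produce your neutral scores. Losing ground in broth does not rule this out, because compost may demand less biotin.

The most useful change is to the preculture. Confirm that a deletion strain needs biotin in defined medium, then titrate down until yield falls while viability holds. Grow mutant and parent separately at that level and with plenty. Compete the matched pairs in compost, with and without a separately titrated biotin supplement. Follow more generations, and collect absolute counts so that you can calculate log2(final/initial) for each strain, starting after establishment.

A disadvantage that appears only after depletion and disappears with biotin suggests that the screen missed a requirement. If depleted mutants hold their own over many generations, list the genes. I am extrapolating from limited evidence on a different cofactor, which is why this direct test matters.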